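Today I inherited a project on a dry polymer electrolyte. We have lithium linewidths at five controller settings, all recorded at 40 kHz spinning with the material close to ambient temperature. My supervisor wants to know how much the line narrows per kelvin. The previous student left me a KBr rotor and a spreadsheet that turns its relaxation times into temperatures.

My answer is a slope, so everything rides on the temperature interval. The spreadsheet alone can't secure it. Near ambient, T1 may report three degrees for every two real ones, even when it echoes the controller. KBr's two thermometers can also sit about 10 K apart. This isn't seen everywhere, so I need to look on our instrument.

At each setting, with our original speed and flows, I'll collect bromine T1 and peak position. After subtracting field drift, position gives T = T_ref − (δ − δ_ref)/0.025, tied to a known temperature at slow spinning.

The dry polymer offers no water signal, so a sealed rotor of neat methanol will arbitrate. Its hydroxyl–methyl gap Δ gives T = 409.0 − 36.54Δ − 21.85Δ² between about 180 and 330 K. Both formulas take ppm.

Methanol becomes my axis if a bromine span backs it within 1–2 K. I'll record absolute offsets separately. Should nothing agree, I'll present narrowing rates on all three axes. Neither standard captures pulse heating in the electrolyte itself.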